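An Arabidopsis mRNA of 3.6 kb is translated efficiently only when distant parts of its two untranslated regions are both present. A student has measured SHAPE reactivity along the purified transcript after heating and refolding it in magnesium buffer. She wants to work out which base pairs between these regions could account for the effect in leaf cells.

Most people would first fold with SHAPE restraints and pick unreactive helices. However, a nucleotide paired in a fraction f of molecules has reactivity of roughly r = f × r(paired) + (1 − f) × r(open). Transient or protein-dependent pairs can have small f after refolding, so they look open. The pairing term, 2.6 × ln(r + 1) − 0.8 kcal/mol, then penalizes them once r exceeds about 0.36. Resampling retains that penalty, and small parameter changes barely alter it. Therefore, also fold without SHAPE and test candidates from both predictions, including those with reactive or locally paired strands.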